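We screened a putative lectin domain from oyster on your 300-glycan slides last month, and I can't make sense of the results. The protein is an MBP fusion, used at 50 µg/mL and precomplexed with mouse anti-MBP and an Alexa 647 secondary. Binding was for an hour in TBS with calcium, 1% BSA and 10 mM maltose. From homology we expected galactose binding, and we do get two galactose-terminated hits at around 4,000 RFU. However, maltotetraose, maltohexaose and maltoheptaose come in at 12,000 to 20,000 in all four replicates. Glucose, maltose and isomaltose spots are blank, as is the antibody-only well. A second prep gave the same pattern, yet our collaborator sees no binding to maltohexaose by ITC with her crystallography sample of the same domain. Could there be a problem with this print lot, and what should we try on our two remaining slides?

The print lot is probably fine. Binding to longer maltooligosaccharides is the signature of MBP itself, and your collaborator's crystallography sample presumably lacks the tag. Blank maltose spots fit too, since the weaker ligands are blocked first and attachment can open or obscure such a short sugar.

Even 10 mM maltose can leave MBP bound to longer chains. They bind more tightly than maltose, and precomplexing probably adds avidity, especially once maltose-free washes begin. Switch to maltotriose, which binds MBP about six times more tightly. Use 10 mM in the final binding mixture, including the antibody diluent, and start with 1 mM in every wash.

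I would proceed as follows:

1. Before using a slide, test whether the precomplex binds amylose resin in your old buffer, with fresh maltose and with maltotriose. If fresh maltose blocks and the old buffer doesn't, your stock or dilution was also at fault.
2. On the first slide, compare the fusion with equimolar MBP alone, identically precomplexed, with and without maltotriose. I expect the maltooligosaccharide hits to disappear. If MBP alone still binds, raise the maltotriose in the washes or use less protein.
3. If the galactose hits remain with the fusion only, repeat on the second slide with maltotriose plus 100 mM lactose during binding and washing. Their loss would support specific recognition.

If blocking fails, run tag-free lectin, lightly biotinylated and precomplexed with fluorescent streptavidin, at 50 µg/mL with calcium. Your collaborator's sample may do. This also tests for real glucan binding, which maltotriose could mask. Either way, confirm the galactose hits by ITC, as they are your most promising result.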